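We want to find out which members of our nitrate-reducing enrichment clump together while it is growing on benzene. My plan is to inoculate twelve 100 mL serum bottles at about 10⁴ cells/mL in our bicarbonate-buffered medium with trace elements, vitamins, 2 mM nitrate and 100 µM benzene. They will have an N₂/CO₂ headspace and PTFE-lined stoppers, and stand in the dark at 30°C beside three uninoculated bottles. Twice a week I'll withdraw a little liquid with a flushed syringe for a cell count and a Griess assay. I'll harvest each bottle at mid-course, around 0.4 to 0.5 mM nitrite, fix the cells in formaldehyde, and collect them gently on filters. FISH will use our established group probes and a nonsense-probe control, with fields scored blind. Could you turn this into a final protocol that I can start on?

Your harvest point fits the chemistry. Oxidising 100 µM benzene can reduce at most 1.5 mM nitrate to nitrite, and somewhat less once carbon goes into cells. That fit holds only if benzene supplies the electrons, so what shows that it does? Nothing in the plan measures it, and many members of an enrichment may live on other compounds. Only experiment reveals how large their contribution can be, and the data so far are sparse. From a dilute start, growth and roughly 0.5 mM nitrite can precede any benzene consumption, perhaps fuelled by the vitamins. Your trigger could thus collect clumps formed before the degraders become active. Raising it would not be dependable, because little extra nitrite may accompany the benzene phase and bottles start at different times.

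Keep your medium, inoculum and incubation, but add twice-weekly headspace GC for each bottle. Nitrite rising while benzene matches the uninoculated controls will show whether your culture has this early phase. Harvest a bottle only once successive readings show benzene falling and about half remains relative to those controls. Leave inactive bottles incubating. Fix each harvest in 2 percent formaldehyde, collect it gently on filters, and carry out the blind FISH scoring as planned.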